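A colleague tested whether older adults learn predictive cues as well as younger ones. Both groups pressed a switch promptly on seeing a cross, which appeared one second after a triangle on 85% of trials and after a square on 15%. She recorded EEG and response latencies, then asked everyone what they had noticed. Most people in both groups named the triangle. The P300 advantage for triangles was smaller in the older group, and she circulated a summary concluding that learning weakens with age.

Most people would begin as she did, by subtracting the average square waveform from the average triangle waveform. Yet that difference can depend on how often someone prepares. Older volunteers who know the rule but prefer to wait for the cross could look like poor learners.

She should return to single trials and join each correctly detected cross to its cue and latency. Within each age group, she should separate early from late trials, and people who named the triangle from those who did not. She needs mean parieto-occipital amplitude at 300–600 ms, plus the central contingent negative variation at 600–900 ms as an index of preparation. Both precede the cross.

The decisive work comes next. Every square trial should be paired with an unused triangle trial of similar latency from the same person, preferring the closest in time. The mean triangle-minus-square amplitude should be computed with limits of 5, 10 and 15 ms. She should then divide each person's triangle trials into latency thirds, pair the quickest with the slowest, and compute the mean quick-minus-slow amplitude.

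Both estimates belong beside her original, with confidence intervals that account for participants, and with cluster-based permutation tests covering the remaining epoch. If equal latencies remove the advantage and the speed split restores it, the P300 is best read as cue use. Her ageing claim would then need evidence from reports or forced choices. An advantage that holds at all limits would support cue sensitivity beyond speed.

Finally, she should report latency overlap, residual imbalance and pairs per person, since matching overrepresents those who disregard cues. She should rerun without any between-person pairs and examine unaware volunteers for a general alertness effect. Rare crosses after squares make personal scores noisy and small effects easy to miss, and latency selection establishes no causal link. Results elsewhere are mixed, so she must check this account in each age group.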